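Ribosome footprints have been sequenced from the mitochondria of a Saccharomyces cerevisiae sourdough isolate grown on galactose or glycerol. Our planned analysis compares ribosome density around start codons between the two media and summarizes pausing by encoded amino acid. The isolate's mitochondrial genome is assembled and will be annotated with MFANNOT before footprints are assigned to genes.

The customary choice would be table 3, but MFANNOT then accepts AUA as an initiator and places many starts too early, which would center our windows on untranslated DNA. We will instead anchor all windows to coordinates obtained with `-g 4`. For the pausing analysis, we will discard that run's proteins and translate the joined exons with table 3, so that CUN counts as threonine and AUA as methionine. Before counting footprints, we will confirm that each core gene opens at an AUG matching the curated homolog's start.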